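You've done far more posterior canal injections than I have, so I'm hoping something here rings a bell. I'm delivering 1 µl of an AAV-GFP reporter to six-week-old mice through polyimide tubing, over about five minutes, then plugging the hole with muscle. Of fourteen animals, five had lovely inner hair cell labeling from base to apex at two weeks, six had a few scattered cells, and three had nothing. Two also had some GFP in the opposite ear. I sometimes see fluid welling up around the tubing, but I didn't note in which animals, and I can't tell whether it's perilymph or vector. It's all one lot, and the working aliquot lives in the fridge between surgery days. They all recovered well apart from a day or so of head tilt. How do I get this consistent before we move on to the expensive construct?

My best bet is leakage around the tubing, given the welling.

- Make the hole barely wider than the tubing, insert 1 to 2 mm, and seal with muscle and tissue adhesive before injecting. Confirm it stays dry, and wait five minutes after infusion before withdrawing.
- Practice with 0.1% Fast Green. Dye outside means reflux, while a stationary dye column means blockage or trapped air, so recut and reprime.
- If failures cluster on later surgery days, suspect the refrigerated vector. Switch to single-use aliquots at −80°C regardless.

Opposite-ear GFP probably reflects spread through the cochlear aqueduct, so don't increase the volume. Try six more reporter animals, logging leaks. If dry injections still vary, consider round window injection with canal fenestration.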